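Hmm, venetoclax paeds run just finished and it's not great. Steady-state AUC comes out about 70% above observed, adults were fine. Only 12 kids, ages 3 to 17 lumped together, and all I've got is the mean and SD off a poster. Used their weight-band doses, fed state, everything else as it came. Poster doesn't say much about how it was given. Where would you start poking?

I'd start with the meal. Venetoclax exposure rises roughly threefold with a low-fat meal and fivefold with a high-fat one, so a default high-fat fed state could explain much of your gap in children who are eating poorly.

1. Rerun with low-fat and fasted conditions, checking first that your model reproduces the adult food effect. If the runs bracket the observed mean, food is a plausible explanation.
2. Check the doses and weights. A uniform 3 to 17 population may look nothing like those 12 children. Confirm that each virtual child gets the right band's dose, and compare younger and older cohorts.
3. Look at absorption. Exposure is less than dose proportional at higher doses, so a fixed adult fraction absorbed may be too generous. Crushed tablets or tube dosing could also change it.
4. Match the comparison, using arithmetic means and the same AUC interval and day, after ramp-up.
5. If your model's gut extraction is high, check intestinal CYP3A4 ontogeny, since too little enzyme inflates AUC. Simcyp v20 pairs hepatic Salem with a maturing gut and Upreti with a flat one. Hold the liver fixed and try maturing, flat and Upreti gut curves. The right curve is unsettled, so check against age-resolved data before adopting one.

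Before tuning anything, simulate 100 trials of 12 and see where the poster's mean falls. With a 60% CV, its 95% confidence interval is nearly 40% either way, so part of the miss could be chance.

Ask the authors for meals, formulation, ages, weights and co-medication. Failing that, report the range across scenarios and keep the model unchanged.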